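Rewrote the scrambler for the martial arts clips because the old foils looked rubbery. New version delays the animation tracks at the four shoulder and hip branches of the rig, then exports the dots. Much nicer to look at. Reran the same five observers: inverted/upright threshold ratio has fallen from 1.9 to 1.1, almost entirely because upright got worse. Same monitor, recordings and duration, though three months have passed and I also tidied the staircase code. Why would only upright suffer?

Most likely it's because the new scrambler leaves each limb intact. If the old one desynchronized joints within limbs, only the target looked human, a difference people spot much more readily upright. Delaying whole branches of the rig preserves bone lengths and coordination within each limb, so the foil is a possible person moving a little differently. Inversion probably already made both alternatives hard to see as people, so inverted thresholds had little to lose.

I'd check it in this order:

1. Measure the foils. Plot elbow-to-wrist and knee-to-ankle distances over time in 3D, at lags near the old upright threshold. They should fluctuate in the old foils and stay constant in the new ones. Confirm that a nominal lag means the same units and spread in both.
2. Test the staircase, which is the second suspect. A raised minimum, coarser steps or rounding could selectively inflate the lower threshold, which was upright. Look for tracks sitting at a floor, then run simulated observers with your old thresholds through both versions. Revert if the new code fails to recover them.
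3. Rerun two or three observers with both scramblers and both orientations in one session, using the current code and about 100 trials per cell. If the old foils restore a ratio near 1.9, it's the scrambler. If they don't, try the old code. Lost practice is the least likely cause, and would show as upright recovering with a refresher.

If it is the scrambler, choose according to your question. For an inversion cost, go back to scrambling within limbs and describe the cue as including nonrigidity. Show three randomly chosen limbs in both target and foil, draw three lags, and assign them to each foil limb's three exported dots in a fresh random order. Giving each whole limb one of those lags then makes a matched control. For coordination between limbs, keep the new foils and expect a ratio near one, even when observers see a person.

A useful middle option is to delay each joint's local rotation separately, including elbows and knees. That keeps bones rigid while disrupting timing within limbs, so it tells you which of the two the upright advantage depended on. Pilot it first, since it may not restore the inversion cost.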